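A few rounded cells may be all that a Newcastle disease vaccine vector produces in an infected HEK293 culture. Anyone counting infection by visible damage will overlook such wells and report too little virus.

Similarly, a phage can multiply in a bacterial strain without spreading far enough through agar to make a visible hole, so a true host is dismissed. Both measurements depend on a consequence that real infection needn't have.

**Exercise**

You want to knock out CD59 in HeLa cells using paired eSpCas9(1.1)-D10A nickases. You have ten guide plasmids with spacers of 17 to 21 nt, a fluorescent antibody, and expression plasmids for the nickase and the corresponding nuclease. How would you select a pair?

**Solution**

Trying each guide with the nuclease would also rely on a dispensable consequence, and so miss positives. Nicking is the counterpart of infection, and a full break the counterpart of visible damage. Useful guides would be at risk, possibly because the nuclease needs RuvC cutting that D10A does without, or because it tests them without a helpful partner.

Weak nuclease guides, whether long, short or standard, can work well in pairs, so start with the nickase. Transfect all opposite-strand, PAM-out pairs up to about 100 bp apart in three independent replicates. Include non-targeting and single-guide controls, keeping DNA constant. Rank by (day 10 knockout − background) / day 3 transfected fraction, and eliminate a guide only when all its pairs are clearly inferior.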